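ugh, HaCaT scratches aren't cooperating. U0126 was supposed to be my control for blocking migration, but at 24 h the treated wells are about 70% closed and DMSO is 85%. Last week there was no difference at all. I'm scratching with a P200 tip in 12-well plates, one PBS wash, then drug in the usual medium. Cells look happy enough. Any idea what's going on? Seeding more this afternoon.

My best bet is that your usual medium, assuming it contains 10% serum, is masking the effect. Serum drives both proliferation and migration, partly through routes that don't need MEK. With DMSO wells already 85% closed, 24 h may also be late enough for treated cells to be catching up.

This afternoon, seed enough for full confluence, around 300,000 to 400,000 cells per well. Once they're confluent, switch to 0.5% serum overnight. Pretreat with 10 µM U0126 for an hour, since scratching activates ERK within minutes, then scratch, wash twice and put the drug back in low-serum medium. Match DMSO at 0.1% or less and include wells in your usual medium for comparison. If starved controls barely move, add 10 ng/mL EGF to both groups. To exclude division, give 10 µg/mL mitomycin C for two hours and wash it out before scratching.

The next possibility is weak or fading inhibition, as U0126 can lose activity in old, repeatedly thawed stocks and ERK signaling can recover over a day. Use a fresh aliquot, and seed spare wells to blot for phospho-ERK and total ERK at 1 and 24 h. That's the quickest way to separate the causes. No suppression at 1 h points to the stock or dose, while recovery by 24 h means you should refresh the drug midway. Sustained suppression points back to the assay conditions.

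Scratch variation could also explain the difference between weeks, because narrow wounds reach a higher percentage closure at the same speed. Mark the plate underside, image the same spots at 0, 8, 12 and 24 h in triplicate wells, and compare the area covered rather than percentages.

If ERK keeps recovering, try 100 nM trametinib. If you just need a control that stops migration, cytochalasin D at about 1 µM is more dependable, since even good MEK inhibition often only slows closure.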